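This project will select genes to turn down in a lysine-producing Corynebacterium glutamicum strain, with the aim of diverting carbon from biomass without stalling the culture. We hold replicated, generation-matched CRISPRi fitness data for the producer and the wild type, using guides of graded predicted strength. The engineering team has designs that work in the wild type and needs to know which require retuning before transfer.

We will fit fitness against strength with unconstrained intercepts and calculate two producer-minus-wild-type differences per gene: the mean across strengths (area) and the value at zero strength. Area alone could clear an already sensitive gene that has become more fragile, since all but its weakest guides saturate in both strains.

The retuning list will be the union of genes with either 95% bootstrap interval wholly below zero, accounting for replicate variation. Fully saturated genes will remain unresolved. Because intercept hits have limited validation, we will check them with individual weak guides.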